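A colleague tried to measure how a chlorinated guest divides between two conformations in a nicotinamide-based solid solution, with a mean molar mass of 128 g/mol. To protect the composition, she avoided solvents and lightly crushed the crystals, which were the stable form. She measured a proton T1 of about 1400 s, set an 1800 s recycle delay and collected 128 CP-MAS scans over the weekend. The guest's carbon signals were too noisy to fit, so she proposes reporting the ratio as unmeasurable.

Her delay was correct, but the conclusion is premature. Avoiding solvent does not rule out paramagnetic doping. Vigorous grinding with dry copper(II) chloride can shorten T1 as much as a thousandfold without changing the polymorph, which would fit her weekend's scans into minutes.

She should retain some crystals, obtain a baseline diffraction pattern, and ball-mill 150 mg with 2.6 mg of anhydrous CuCl2 (1.6 mol%) at 30 Hz for 30 minutes. Since support for this recipe is limited, a second pattern must show the same peak positions and no new phase or amorphous halo. Otherwise, she should use softer conditions on fresh material.

She can then repeat saturation recovery on a logarithmic grid of 0.01–30 s, adding some long delays to catch any slow fraction. If relaxation is still slow, more copper or milling may help, provided structure and linewidths hold up. An overnight run recycled at 1.3 × T1 may then support the fit. Refinement of an untreated single crystal would test whether milling disturbed the conformer ratio.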